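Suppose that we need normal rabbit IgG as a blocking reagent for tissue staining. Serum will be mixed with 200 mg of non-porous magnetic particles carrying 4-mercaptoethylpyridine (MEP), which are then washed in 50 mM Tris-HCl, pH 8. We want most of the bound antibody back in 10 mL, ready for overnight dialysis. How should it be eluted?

A large amount of adsorbent must give up its load to a small, unchanging volume. Recipes written for columns can disappoint here, because flow continually supplies buffer and removes released protein, whereas a tube does neither.

Our suspension will hold 20 mg/mL of particles. At that density the familiar column eluent, 50 mM acetate at pH 4, can leave over four fifths of the IgG to be discarded with them. Since MEP releases protein by charge repulsion in acid, a lower pH seems the natural answer, but acetate strength can matter more. Expect roughly three quarters to come off in 0.5 M, probably through better buffering, a salt effect, or both. Purity falls from above 90% to around 75%.

Start with 0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4, and mix for ten minutes. Results differ between laboratories, so first compare 0.05 to 1 M acetate on loaded aliquots at 20 mg/mL. Assay IgG specifically, look for albumin by SDS-PAGE, and elute the batch with the weakest buffer that returns enough.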